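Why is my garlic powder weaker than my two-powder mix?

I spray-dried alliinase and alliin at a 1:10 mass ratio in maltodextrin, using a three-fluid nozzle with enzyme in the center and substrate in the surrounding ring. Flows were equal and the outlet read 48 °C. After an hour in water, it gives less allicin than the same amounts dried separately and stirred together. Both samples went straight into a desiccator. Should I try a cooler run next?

Exchange the two lines first, putting alliin in the center and alliinase in the ring. Your temperature is already mild enough for this enzyme. The likelier trouble is alliin being used up before the particles dry, which typically takes a fifth or more off the yield with your layout. The proposed cause, not directly observed, is that alliin diffuses inward to where moisture keeps the enzyme working longest.

To check, spike your dissolved powder with fresh alliinase. If allicin does not rise, the substrate is already gone. If it recovers, you were short of active enzyme.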